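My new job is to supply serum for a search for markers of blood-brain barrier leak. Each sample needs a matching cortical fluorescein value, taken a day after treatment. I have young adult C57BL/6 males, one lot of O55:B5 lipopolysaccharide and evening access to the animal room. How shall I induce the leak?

I need damage and survival from the same treatment. When a single hit is made harder, lethality can arrive as soon as the damage becomes measurable, leaving no usable strength.

With one evening injection, 3 mg/kg may give me almost no leak, and 5 mg/kg may cost me mice. I would be banking serum from nearly intact barriers or from survivors alone, and a good marker could appear to track nothing.

I'll therefore give a smaller dose twice: 2 mg/kg intraperitoneally, an hour after the lights go out, two days running, with fluorescein 24 hours after the last injection. That can yield dependable leak with very few deaths, though the reason is unknown. Since experience elsewhere varies, I'll bank nothing until a small group on this schedule has survived and shown uptake clearly above vehicle controls.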